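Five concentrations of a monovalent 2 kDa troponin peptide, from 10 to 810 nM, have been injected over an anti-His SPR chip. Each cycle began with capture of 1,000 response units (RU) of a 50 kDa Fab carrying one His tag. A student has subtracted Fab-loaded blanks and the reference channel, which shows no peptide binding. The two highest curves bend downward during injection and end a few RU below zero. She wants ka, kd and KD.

Full occupancy gives 1,000 × 2/50 = 40 RU, whereas losing 1% of the Fab costs 10 RU. Blanks remove spontaneous loss, but peptide binding can apparently release additional Fab. Thus, with occupancy θ and a small extra fraction f lost, R ≈ 40θ − 1,000f.

A global 1:1 fit omits the second term, which should inflate kd and distort ka. She should instead fit two windows separately.

Before the downturn, f is smallest and θ rises exponentially, so she fits R = Req × (1 − exp(−kobs × t)). Mass action gives kobs = ka × C + kd, making ka the slope against molar concentration.

After injection, θ decays but the lost Fab stays lost. Treating f as constant and restarting the clock gives R = A × exp(−kd × t) + offset. The offset represents −1,000f, so it must be free to go negative. Finally, KD = kd/ka.

The mechanism is unproven, and f may keep growing. She should check that kobs is linear with an intercept near kd, then shift the windows and omit 810 nM. Moving estimates, curved residuals, or kd rising with concentration call for biotin capture.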